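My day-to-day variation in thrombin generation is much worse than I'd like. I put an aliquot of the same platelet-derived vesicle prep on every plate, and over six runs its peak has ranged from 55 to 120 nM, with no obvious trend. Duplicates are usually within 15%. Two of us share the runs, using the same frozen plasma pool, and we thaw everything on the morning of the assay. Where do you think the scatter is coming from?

My best bet is how the plasma and vesicles are handled between thawing and starting the run. Your duplicates agree far better than your runs, which points to something affecting the whole plate, and a morning thaw leaves room for very different waiting times. Thaw plasma at 37°C for a fixed 5 to 10 minutes, mix gently, keep it at room temperature and start within 30 minutes. Avoid ice, which can promote cold activation. Thaw the vesicles just beforehand and agree on one mixing method.

Next is weak triggering, if you add no tissue factor. Platelet vesicles mainly supply phospholipid, so initiation then depends on variable contact activation. Adding 0.5 to 1 pM tissue factor with minimal phospholipid should steady it. With that trigger, corn trypsin inhibitor at about 40 µg/mL helps further, though it works best when added at blood collection. If the vesicles must be the only trigger and curves are late or unfinished, leave both out and try antibodies against the plasma's tissue factor pathway inhibitor, which damps weak triggers, checking that blanks stay flat.

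Third is temperature or calibration. Give every plate 10 minutes at 37°C, prewarm the calcium and substrate mix, flush the dispenser with it, and run fresh calibrator in the same plasma. Finally, the aliquots themselves may differ if the stock wasn't mixed during dispensing or some have been refrozen.

Start by sorting your six runs by operator and waiting time, and comparing raw calibrator slopes and any kit controls. If the kit control moves with the vesicle peak, suspect plasma, temperature or calibration, although a strong trigger can hide plasma changes. Then run one plate comparing freshly thawed materials with ones left for three hours, with and without tissue factor, each of you setting up a set from shared tubes. Add three separate vesicle aliquots to check their consistency. A between-run CV of about 15% is a reasonable target.

If scatter persists, express results relative to your reference prep, after confirming that a second prep rises and falls with it, and keep samples you want to compare on the same plate.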